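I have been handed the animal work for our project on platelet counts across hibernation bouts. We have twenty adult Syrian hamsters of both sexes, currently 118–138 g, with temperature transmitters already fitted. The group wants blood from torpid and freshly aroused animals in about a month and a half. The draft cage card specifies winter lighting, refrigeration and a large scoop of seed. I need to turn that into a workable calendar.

That scoop would cost us the deadline. Hamsters do eat between bouts, but they are facultative hibernators, and with ample supplies I should expect a three-month wait. Making food scarce after acclimation should save about two months.

1. I will confirm that our approval expressly includes underfeeding in the cold, since an animal unable to rewarm can die. I will also ask whether underfeeding would confound our platelet question. If so, this approach is out.

2. I must choose one food. The source is unclear, and 3 g means about 11 kcal of chow or 17 kcal of sunflower kernels. As the timings also come from a single laboratory, I will leave room for a pilot assessing weight loss, onset and successful arousals.

3. For days 0–20, I will cage everyone separately at 5 °C, with eight hours of light and normal feeding. Water remains throughout. I won't trim this stage, since with only a week of cold I could expect about half to stop cycling. Brown fat probably needs the time. Any animal with impaired heat production or day-length sensing gets longer.

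4. I want 115–135 g by day 21, as hamsters over 140 g often do badly. The heavier ones can have about 8–10 g daily beforehand, adjusted individually.

5. I will empty the hoards without dismantling nests, then feed 10 g on day 21, 5 g on day 22 and 3 g each day afterward. Both sexes should start near day 31, giving us only the first few cycles.

6. I will log core temperature at intervals of 90 minutes or less, scoring entry separately from continued cycling. Only deep torpor followed by unassisted rewarming counts as a cycle.

7. I will agree beforehand what weight loss and bout length require warming and refeeding. Each torpid animal gets five minutes of breathing observation daily, with immediate veterinary help if I detect none.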